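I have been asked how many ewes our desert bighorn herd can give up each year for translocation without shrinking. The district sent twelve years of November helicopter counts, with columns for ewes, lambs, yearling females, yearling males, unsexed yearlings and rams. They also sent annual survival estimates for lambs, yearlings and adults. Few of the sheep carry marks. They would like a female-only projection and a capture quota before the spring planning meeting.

The quota depends on growth, so I need recruitment right first. From a helicopter, yearlings of either sex can pass for ewes, and having yearling columns doesn't tell me how many ended up in the wrong one. Applying lambs per recorded ewe to adults alone could cost a few points of annual growth, which might be the whole surplus.

I'll compute each year's R as lambs divided by ewes plus all three yearling columns. Mistaking a yearling for a ewe cannot change that sum.

Then I must rebuild that sum in the model: female lambs = 0.5 × R × (A + 2Y), with A adult and Y yearling females. Yearlings don't breed, but they are in my denominator, and the second Y stands for the males, assuming crews encounter both sexes equally.

Using next November's R and lamb, yearling and adult survivals, my top row is [2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA]. The lamb column is doubled because those animals will be yearlings then. Once this recovers the lambs in a herd of known composition, I'll simulate removals.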